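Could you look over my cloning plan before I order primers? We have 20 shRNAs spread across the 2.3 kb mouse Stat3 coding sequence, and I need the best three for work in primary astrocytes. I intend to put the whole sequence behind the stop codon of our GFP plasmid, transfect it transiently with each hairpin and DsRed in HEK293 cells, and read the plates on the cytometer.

Build four to six reporters, each carrying about 400–650 bp of Stat3, and pair every hairpin with the piece it targets. With all 2.3 kb in one plasmid, useful hairpins may appear too weak to keep, particularly those binding far downstream of GFP.

1. Map the sites and draw boundaries that bring them close to GFP. Leave a few dozen native bases around each, and let neighbouring pieces share a site where possible.
2. Insert each piece, in the sense orientation, right after the stop codon in the same backbone.
3. Co-transfect with DsRed, giving every reporter its own empty-vector and non-targeting wells.
4. At 48 hours, score each colour as percent positive times the geometric mean of the positive cells.
5. Compute knockdown as 100 × [1 − (G/G₀)/(R/R₀)], where G and R are the green and red scores and G₀ and R₀ are the matching empty-vector scores.

Shortlist hairpins above about 75% with R/R₀ near one. Support for this design is narrow and fragments may fold differently, so verify the shortlist against Stat3 mRNA in your astrocytes.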